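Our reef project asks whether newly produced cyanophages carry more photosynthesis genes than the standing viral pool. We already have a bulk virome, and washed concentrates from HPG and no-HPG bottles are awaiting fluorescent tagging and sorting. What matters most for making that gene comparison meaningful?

Make the new virions detectable first, or your gene inventory may represent only the brightest. Replace the conventional 30-minute click with six hours in closed, dark tubes at room temperature, bubbling every solution with argon beforehand. Use merely 0.1 µM AF647-picolyl-azide alongside 0.5 mM CuSO₄, 2.5 mM THPTA, and sodium ascorbate and aminoguanidine at 25 mM apiece. This can strengthen labeling and cut background without preventing sequencing. Gate against equally treated no-HPG material, which also exposes chlorophyll. The timing is provisional, so check separation at both durations in your reef water.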